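Read hastily, reaching experiments suggest that unconscious adaptation improves the second time people meet a rotated cursor. But it is measured by asking them to stop aiming, and some deliberate aiming probably carries on. Ordering a process to stop doesn't establish that it has.

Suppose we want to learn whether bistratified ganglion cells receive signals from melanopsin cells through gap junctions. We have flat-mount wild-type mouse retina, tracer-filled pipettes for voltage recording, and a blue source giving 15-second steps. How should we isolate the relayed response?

Again we must shut down one contributor to see another, and whatever lingers will be given the wrong name. Glutamate blockers are our instruction, and cone signaling is the aiming. If some continues, we could report electrical coupling where there is only chemical transmission.

The standard 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX can leave OFF input running, probably through GluK1 receptors, so cells hyperpolarize during light and may burst afterwards. Add 1 μM ACET, which largely removes this. Results aren't uniform across labs, and population spike recordings may miss the leak, so compare your own voltage traces before and after ACET. Invoke melanopsin only for a surviving slow depolarization that needs roughly 12 log photons/cm²/s, and then use tracer coupling and melanopsin staining to judge whether it is relayed.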